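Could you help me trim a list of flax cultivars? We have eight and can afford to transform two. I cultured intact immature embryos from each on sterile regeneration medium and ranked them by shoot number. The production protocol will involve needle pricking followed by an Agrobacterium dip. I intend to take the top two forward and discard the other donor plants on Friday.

Keep the donors until you have ranked the cultivars after pricking and inoculation together. Your present counts are not upper limits. In camelina embryos, that combination can give several times the untreated yield, although bacteria alone make little difference. Support for this is limited, and flax could respond in either direction, so borrow no multiplier.

1. For each cultivar, prick and inoculate at least three dishes of 20 embryos exactly as you will in production. This group matters most.
2. Where material permits, run untreated, pricked-only and inoculated-only dishes alongside. Add pricked embryos dipped in bacteria-free inoculation medium to reveal media and handling effects.
3. After co-cultivation, give every group 150 mg/L Timentin and withhold selection, which would obscure regeneration capacity.
4. Count adventitious shoots per starting embryo, treating each dish as a replicate. See whether the response to inoculation depends on pricking.

Shortlist cultivars and budget medium from the combined treatment. Then measure recovery of PCR-positive plants under selection separately, since a prolific cultivar may still transform poorly.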